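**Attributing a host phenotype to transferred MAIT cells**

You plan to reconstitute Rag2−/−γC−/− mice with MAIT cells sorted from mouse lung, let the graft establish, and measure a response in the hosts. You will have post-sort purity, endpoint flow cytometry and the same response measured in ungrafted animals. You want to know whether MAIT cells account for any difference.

**Problem.** The usual approach is to cite a clean sort, but that describes only the injected cells. In these hosts, conventional T cells grow from below 1% to nearly a tenth of the graft in two weeks, so they could contribute to your phenotype.

**Solution.** Give a short, early course of anti-CD4 plus anti-CD8. Although many MAIT cells carry these coreceptors, the established graft still includes CD4+, CD8+ and double-negative MAIT cells. Conventional T cells become undetectable, with little change in eventual MAIT frequency.

**Procedure.** This schedule works, though it is not a proven optimum.

1. Prime C57BL/6 donors intranasally with 10^6 CFU of the Salmonella vaccine strain BRD509, and collect lung cells after seven days.
2. Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells. Inject 10^5 intravenously per host.
3. Inject 0.1 mg each of anti-CD4 (GK1.5) and anti-CD8 (53.762) intraperitoneally on day 2. Repeat on day 5 or 6, then stop.
4. Begin the experiment two weeks after transfer, including hosts given antibodies without cells.

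**Verification.** First divide one sort between treated and untreated pilot hosts. At two weeks, confirm removal of tetramer-negative T cells and compare absolute numbers of each MAIT subset. Percentages could conceal a loss, because MAIT cells dominate the T cells in both groups. Why the subsets persist is unknown, so their presence does not show that they escape killing. Use your own hosts, regimen and sampling time, since preservation is not established during or just after dosing, with heavier or longer courses, or in hosts with NK cells or intact lymphocyte compartments.

**Next action.** If coreceptor staining is absent, rule out masking by residual antibody before concluding that cells are gone. If contaminants persist, improve the sort or depletion. If subset counts drop, try adjusting the dosing or report the altered graft. Otherwise, proceed with treated hosts and analyse all three subsets.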